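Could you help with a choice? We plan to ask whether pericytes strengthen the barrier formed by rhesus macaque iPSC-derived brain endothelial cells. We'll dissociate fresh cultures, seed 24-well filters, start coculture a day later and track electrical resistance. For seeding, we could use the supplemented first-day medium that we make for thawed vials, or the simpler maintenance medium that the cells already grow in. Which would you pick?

I would think first about what the cells go through just before the experiment begins. Losing their attachments provokes a rapid response, and the poor performance that follows is easily taken for their natural limit. C2C12 muscle precursors offer an example. When transfected in suspension with a polymer, they form few fibres, possibly because detachment and the reagent together stress them.

Your fresh cells escape freezing, but they still undergo dissociation. If they seal poorly afterwards, the monocultures will set too low a baseline, and pericytes could seem to strengthen a barrier that they are only mending.

Human iPSC-derived brain endothelial cells behave this way. Leaving out the ROCK inhibitor Y-27632 at replating can cost about half their resistance, which pericytes then restore, so fresh cells should get it too. I would suspect this in macaque cells, but it needs checking.

Pick the first-day medium, making sure that it is your endothelial medium plus 10 µM Y-27632. Withdraw the drug above and below the filter at 24 hours, before coculture. In your first three differentiations, also seed filters without it, and follow both sets for a week with and without pericytes. If the suspicion holds, inhibitor alone should deliver most of the gain that pericytes give to untreated cells.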